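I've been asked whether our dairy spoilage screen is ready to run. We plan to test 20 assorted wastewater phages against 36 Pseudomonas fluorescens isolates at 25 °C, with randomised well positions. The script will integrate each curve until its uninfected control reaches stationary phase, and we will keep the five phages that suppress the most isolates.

The layout seems fine, but I notice that the bacteria decide when scoring ends, while I know nothing about the pace of the phages. Whenever observation stops on a schedule that suits quick responders, those that merely need longer get counted as unable.

Brain slices from aged rats are like this. Four hours after cutting, their synapses weaken much less on stimulation than those of younger adults, but a couple of hours later most of that deficit has gone.

A slow phage would be my aged slice. Its curves would match the controls throughout the scored period, and we could throw it out however many isolates it eventually kills.

Certain jumbo phages of P. aeruginosa do lyse only after the control plateaus. That evidence is narrow and our host is different, so I need to check. I'll change the script to a fixed 0–24 hours, with hits below an area ratio of 0.8 if control variation allows. On the first plate I'll apply both windows and inspect any disagreements for late lysis. If infected cultures are still falling relative to controls at 24 hours, I'll pilot a longer run. We'll pick our five on full-window coverage and record lysis speed separately.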